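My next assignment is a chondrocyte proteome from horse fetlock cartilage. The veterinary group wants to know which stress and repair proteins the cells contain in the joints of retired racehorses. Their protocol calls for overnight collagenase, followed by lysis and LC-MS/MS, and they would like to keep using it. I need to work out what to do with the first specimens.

The cells would be alive all night, which concerns me. In human osteoarthritic knee cartilage, that changes protein expression, with HMOX1 ending about a hundredfold above cells fixed in advance. Fixing first still releases analyzable cells from that tissue. I cannot assume either finding for horses, so I need a direct comparison.

I will divide cartilage from three or four animals. One half gets 0.1% paraformaldehyde for 2 hours at 4°C and a PBS wash before digestion, while the other gets fixed afterward. Then I will immunoblot equal cell numbers for our targets and HMOX1, using antibodies that recognize the horse proteins.

If the targets agree and early fixation gives much less HMOX1, we keep the protocol for those targets, accepting that digestion might affect both halves. If even HMOX1 agrees, I will question the fixation and compare against undigested cartilage. If targets repeatedly differ by over 1.5-fold, either preparation could be off, and I will adopt fixing first and verify them in undigested tissue.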